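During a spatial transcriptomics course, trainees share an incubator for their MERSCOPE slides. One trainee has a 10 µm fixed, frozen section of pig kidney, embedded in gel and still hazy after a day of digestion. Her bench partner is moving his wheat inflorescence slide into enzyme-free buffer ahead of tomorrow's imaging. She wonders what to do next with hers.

**When does appearance mislead about readiness?** It misleads in young wheat inflorescences, where cell walls probably keep usable sections visible. Those get a timed digest and are assessed by fluorescence.

**Does that explanation cover her slide?** It does not, because pig kidney has no cell walls. Her haze most likely reflects incomplete removal of protein and lipid.

**How should she continue?** She should carry on clearing under the manufacturer's animal tissue instructions until the section is transparent, and then stain and image it normally.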